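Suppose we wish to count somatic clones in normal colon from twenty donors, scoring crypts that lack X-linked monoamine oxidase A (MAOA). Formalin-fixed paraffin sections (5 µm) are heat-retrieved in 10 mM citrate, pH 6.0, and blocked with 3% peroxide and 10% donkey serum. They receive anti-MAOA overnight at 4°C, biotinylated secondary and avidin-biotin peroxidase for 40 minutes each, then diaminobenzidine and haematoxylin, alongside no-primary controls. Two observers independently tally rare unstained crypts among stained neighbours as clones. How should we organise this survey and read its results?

Each cell has only one active copy of MAOA, so a single inactivating mutation in a stem cell can eventually leave a whole crypt unstained. Could the antibody simply have failed to bind there? Poor fixation, uneven retrieval and bubbles produce patches or gradients that ignore crypt boundaries. To mimic a clone, the failure would have to trace one crypt's epithelium while sparing neighbours micrometres away in the same reagents, which is implausible. A mutation that removed only the epitope could do it, but that would still mark a real clone.

We should therefore code the slides, check that the no-primary controls are clean, and score well-stained areas with crypts cut transversely. Each observer records total crypts, wholly negative crypts and partly negative crypts, counting adjoining negatives as one clone and noting its size. After reconciling disagreements, we report clones per 10,000 crypts for each donor, alongside age. Sharply bounded negative crypts among stained neighbours can be read as somatic clones, with partial crypts still in competition and whole crypts fully taken over.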